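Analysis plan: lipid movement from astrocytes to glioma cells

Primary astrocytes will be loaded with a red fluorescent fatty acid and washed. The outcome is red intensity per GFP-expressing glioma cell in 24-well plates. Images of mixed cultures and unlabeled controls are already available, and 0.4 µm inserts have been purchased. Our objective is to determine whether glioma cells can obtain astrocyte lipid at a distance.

The primary comparison will be unfiltered conditioned medium against the final astrocyte wash. Inserts will run concurrently at matched cell ratios, but cannot settle the question if negative, since their pores may exclude large vesicles and droplets.

Medium will be harvested after 24 dye-free hours, centrifuged at 300 × g for five minutes, and inspected for residual astrocytes. Floating lipid will be retained, and nothing will be frozen. Wells will receive 500 µL of either unfiltered medium or a 0.4 µm filtrate of the same batch. Confocal measurements will follow at 6 and 24 hours.

Internalized label above controls by either the medium or the insert route will count as contact-independent transfer. A response to unfiltered medium alone will suggest large carriers. If both routes are negative, we will repeat direct co-culture before proposing contact dependence.

Filtration loss will be reported as 1 − (filtered signal / unfiltered signal) after background subtraction, with albumin-bound probe filtered separately to assess adsorption. Because this evidence about size is indirect, any mechanistic claim will await particle isolation and imaging.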